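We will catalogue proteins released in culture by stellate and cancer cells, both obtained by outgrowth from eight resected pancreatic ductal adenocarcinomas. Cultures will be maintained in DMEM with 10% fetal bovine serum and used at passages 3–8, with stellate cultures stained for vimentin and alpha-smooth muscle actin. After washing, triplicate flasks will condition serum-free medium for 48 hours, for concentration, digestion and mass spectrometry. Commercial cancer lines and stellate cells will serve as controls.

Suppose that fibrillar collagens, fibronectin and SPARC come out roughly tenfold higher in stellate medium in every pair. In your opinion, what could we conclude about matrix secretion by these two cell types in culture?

You could conclude that, under these culture conditions, stellate cells release much more fibrillar collagen, fibronectin and SPARC than cancer cells from the same tumours, and are the main producers of interstitial matrix of the two.

A roughly tenfold difference in all eight pairs is well beyond ordinary variation between flasks or mass spectrometry runs. Pairing controls for differences between patients, both cell types undergo the same washing and serum-free collection, and these proteins are characteristic products of activated stellate cells.

Since both cultures grow out of the same tissue, some cancer cells might be carried into the stellate flasks. However, they are the low producers here, so their presence would dilute the stellate signal and narrow the gap. To create the difference, a contaminating minority would have to secrete vastly more matrix than whole flasks of cancer cells do, while substantial overgrowth would be evident as epithelial islands lacking alpha-smooth muscle actin. Carryover therefore does not change the interpretation, and the matrix-rich secretome can reasonably be assigned to the stellate cells.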